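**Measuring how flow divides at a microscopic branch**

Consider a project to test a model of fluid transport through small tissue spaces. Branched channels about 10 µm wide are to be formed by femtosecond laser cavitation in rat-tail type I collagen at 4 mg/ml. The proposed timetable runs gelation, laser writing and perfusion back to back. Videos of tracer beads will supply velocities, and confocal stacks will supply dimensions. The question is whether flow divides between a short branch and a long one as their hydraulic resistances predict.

A flow ratio can be measured only if both branches remain open, and this depends on when they are written. Immediately after thermal gelation, this collagen does not retain cell-sized lumens: they close during bubble collapse. When writing takes place 24 hours later, the lumens persist. The timetable must therefore span two days.

1. **Prepare the chamber.** Apply aminosilane and then glutaraldehyde to the glass and PDMS to discourage detachment.
2. **Cast and wait.** Set the collagen and leave it for 24 hours without letting it dry. This interval must come before laser exposure.
3. **Establish the dose in the aged gel.** With a 40×, 0.8 NA water objective and 1.2–1.4 W at 800 nm, cavitation begins at around 2 × 10⁵ J/cm² at a depth of 50 µm and yields 8–10 µm lumens. Horizontal channels become narrower over depths of 50–200 µm at unchanged dose, so each working plane needs its own calibration.
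4. **Write the network.** Connect both branches to a common outlet, and allow all bubbles to disappear before assessing them.
5. **Measure the geometry.** Obtain the length L and diameter d of each branch by confocal reflectance.
6. **Record the flow.** Perfuse the cell-free network with fluorescent beads approximately 0.5 µm across. Estimate each flow rate Q as the cross-sectional mean velocity multiplied by the lumen area.
7. **Test the model.** For approximately circular channels with little flow through their walls, the prediction is Q₁/Q₂ = (d₁/d₂)⁴ × (L₂/L₁). Retain the simple resistance model if the measured ratio agrees within its uncertainty, and revise the assumptions about shape and wall leakage if it does not.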